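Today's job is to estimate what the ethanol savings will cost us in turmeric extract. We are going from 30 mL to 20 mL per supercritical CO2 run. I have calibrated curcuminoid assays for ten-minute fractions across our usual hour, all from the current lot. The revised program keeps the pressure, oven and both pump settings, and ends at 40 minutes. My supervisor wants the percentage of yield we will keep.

Normally I'd read the answer off the existing curve, which can fail if saving ethanol weakens the fluid. A weaker mixture may settle at a lower plateau or go on rising until it nearly catches up. With the evidence mixed, I'd have to measure its own curve and plateau.

Here, though, the saving comes entirely from stopping early. The new run is exactly the old run's first 40 minutes. I'll sum the first four fractions, divide by the total of all six, multiply by 100, and check that against the first shortened batch.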